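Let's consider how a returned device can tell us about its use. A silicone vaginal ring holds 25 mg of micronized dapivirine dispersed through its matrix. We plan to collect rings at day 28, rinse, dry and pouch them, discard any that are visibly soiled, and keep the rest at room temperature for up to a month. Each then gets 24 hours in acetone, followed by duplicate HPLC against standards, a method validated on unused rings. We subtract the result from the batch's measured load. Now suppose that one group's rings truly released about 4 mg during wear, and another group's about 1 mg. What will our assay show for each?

We will find about 21 mg remaining in the first group's rings and about 24 mg in the second's, assuming a measured batch load of 25 mg. Subtraction will give releases of about 4 mg and 1 mg, so the assay will correctly distinguish the groups.

The reason is that whatever dapivirine did not leave during wear is still in the silicone. Acetone swells the matrix and dissolves the drug, and a 24-hour soak draws it out of a worn ring much as it does from an unused one. Dapivirine is stable and not volatile, so a month in a dry pouch at room temperature should cost us very little.

Since we validated the method on unused rings, we might wonder whether traces of blood or vaginal fluid could lower recovery, which we would misread as extra release. To add even 1 mg to the estimate, that residue would have to destroy or retain about 4% of the entire load. After rinsing, drying and discarding visibly soiled rings, we have at most a thin surface film, while nearly all the drug lies inside the polymer, out of its reach. Such a film will not keep acetone out, and acetone denatures proteins that might bind the drug. Both groups also receive the same handling, so we have no plausible route to an error approaching their 3 mg difference.

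We should expect some ordinary scatter, because we are subtracting two similar numbers. If loading and measurement vary by roughly 1–2%, each ring's estimate will be uncertain by about 0.25–0.5 mg. That makes an individual 1 mg value fairly imprecise, but averaging across rings tightens it, and our group means should fall close to 4 mg and 1 mg.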